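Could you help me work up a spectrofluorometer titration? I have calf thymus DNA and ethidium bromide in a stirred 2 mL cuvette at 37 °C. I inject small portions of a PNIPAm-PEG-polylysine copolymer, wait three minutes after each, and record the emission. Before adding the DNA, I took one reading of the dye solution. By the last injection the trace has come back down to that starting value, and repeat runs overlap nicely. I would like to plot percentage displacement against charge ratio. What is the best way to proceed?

Run the same titration once more without DNA before you calculate anything. Your starting value describes dye with no polymer present, and copolymers of this family can reduce ethidium emission by about a quarter on their own. Your background may therefore have been sinking with each injection. Fluorescence from accessible DNA could be filling the gap, and repeat runs would all share that error.

1. Fill a cuvette with the same buffer and dye, leaving out the DNA. Inject the same polymer stock in the same volumes, at 37 °C and with the same waits. Record the reading P after every addition.
2. In that session, with unchanged slits and detector settings, repeat the DNA titration to obtain S at each step.
3. Make equivalent injections of plain buffer into dye alone, giving B, and into DNA with dye, giving D. This keeps dilution from being mistaken for quenching.
4. Evaluate q = 1 − P/B at each step. If it stays at zero within error, dye alone is an adequate background.
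5. Calculate the remaining signal as 100 × (S − P)/(D − B), always pairing readings from the same injection number. The denominator uses B because the reference has no polymer. Displacement is 100 minus this value.
6. Check that the corrected curve flattens, and verify binding with a gel retardation assay.

Leaving out P would inflate displacement by 100 × qB/(D − B) percentage points, which matters most near your endpoint, where little signal remains.

Use your measured q, since the figure of a quarter rests on thin evidence. Even the corrected curve is approximate, as bound and free polymer may quench differently and intercalated dye may be dimmed too. It describes access of dye to DNA, so use light scattering for any claim about compaction.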